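A pharmacologist might assume that a long, loose receptor tail has room for a purification tag. On the A2A adenosine receptor, a bulky tag there preserves antagonist binding but makes signalling much less sensitive, probably by hindering the G protein that relays the message.

Dye on the bacterial wall precursor lipid II can also look safely placed, away from an antibiotic's modelled contacts, yet prevent visible clustering, probably by impeding binding or assembly. Both molecules may need more of their surroundings free than a simple picture suggests.

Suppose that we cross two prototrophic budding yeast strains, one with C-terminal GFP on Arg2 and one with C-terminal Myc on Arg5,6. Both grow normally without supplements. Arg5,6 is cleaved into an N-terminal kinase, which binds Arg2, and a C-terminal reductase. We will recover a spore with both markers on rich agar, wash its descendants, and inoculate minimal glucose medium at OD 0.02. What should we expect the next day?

Two additions will meet for the first time in one assembly. Added bulk can disrupt contacts outside the known interface, and mild disruptions can accumulate.

| Case | Label | Reassurance | Function at risk |
|---|---|---|---|
| Receptor | Tail tag | Normal binding | Signalling |
| Lipid II | Stem dye | No modelled contact | Clustering |
| Yeast | Two tags | Healthy parents, untagged kinase | Arginine synthesis |

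The reassurances predict a full culture, and probably overestimate it badly. Unlike the other cases, this one would escape a functional test of each label alone.

Expect little growth until shown otherwise. C-terminal tags on Arg2 and Arg5,6 can together cause arginine auxotrophy despite the cleavage, probably by weakening a larger complex. The evidence is narrow, and particular tags may differ, but binding partners cannot settle the matter.

Spot tenfold dilutions of washed untagged, single-tagged and double-tagged cells from OD 0.5 on rich medium, minimal medium and minimal medium plus 1 mM arginine. Look for failure of the double alone, rescued by arginine. Repeat in every genotype to be used, since the failing pair can change. If it fails, keep the tags in separate strains, or relocate one and retest.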